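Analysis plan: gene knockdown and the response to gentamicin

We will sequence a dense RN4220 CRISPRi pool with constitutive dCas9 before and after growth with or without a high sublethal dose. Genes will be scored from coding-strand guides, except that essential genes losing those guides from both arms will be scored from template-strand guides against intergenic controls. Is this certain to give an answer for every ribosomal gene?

A table that hastily marked each gene "protective" or "no effect" would overstate both calls. Template-strand guides may repress too weakly to show a phenotype, and slow growers may look enriched if the treated pool doubles fewer times. These guides do reveal gains for many ribosomal genes under several bactericidal antibiotics, but an answer for every gene is not assured, and direction depends on gene and drug.

Eligibility. We will use template-strand scores where an essential gene's coding-strand guides have fewer than 10 reads at both endpoints, and report them in a separate, labeled table.

Scoring. We will take each gene's median normalized log2(gentamicin/untreated) and test it in both directions against the intergenic null. Flat results will be entered as inconclusive.

Growth cost. We will plot each shift against the guide's depletion between the initial and untreated samples. A correlation fits either unequal doublings or real protection tied to slow growth, so it will not disqualify a hit.

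Confirmation. One or two strains carrying enriched guides will be plated for colony counts with and without gentamicin. We will claim protection where their surviving fraction exceeds that of a non-targeting control.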